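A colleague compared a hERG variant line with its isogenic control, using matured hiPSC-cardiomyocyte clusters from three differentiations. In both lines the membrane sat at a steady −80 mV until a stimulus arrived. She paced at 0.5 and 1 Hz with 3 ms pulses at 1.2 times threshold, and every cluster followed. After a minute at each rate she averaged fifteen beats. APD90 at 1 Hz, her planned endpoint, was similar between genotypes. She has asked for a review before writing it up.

Her paced comparison is the right one, and she can proceed with it.

Pacing can conceal a difference in action potential duration when clusters beat by themselves. Their voltage drifts upward between beats, and a hERG variant may alter the level from which each beat takes off. A stimulus probably cuts in before that difference develops. Her clusters, however, stay at −80 mV until stimulated, in both genotypes. There is no drift to interrupt and no spontaneous action potential to analyse. Fast pacing can also exclude preparations with long action potentials, but she used slow rates and lost none.

The write-up needs only the ordinary steps.

1. Confirm that APD had settled before the averaging window and that the fifteen beats were consecutive. Duration takes time to adapt after a change of rate.
2. Apply the same recording quality criteria to both lines, preferably with the genotype labels hidden.
3. Tabulate APD20, APD50, APD90, amplitude, resting potential and maximum upstroke velocity for each cluster at each rate.
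4. Compare APD90 at 1 Hz as planned. Use one mean per cluster and account for differentiation batch, since beats from the same cluster are not independent replicates.
5. Present 0.5 Hz as a secondary result, and state that capture was complete at both rates.
6. Give the estimated difference with its confidence interval, so readers can see how large an effect remains compatible with the data.

If that interval excludes a change large enough to matter, she can conclude that the variant has no meaningful effect on APD90 in these cells at the rate tested. If it is wide, she needs more clusters and differentiations under the same protocol. Neither outcome calls for a different recording design.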